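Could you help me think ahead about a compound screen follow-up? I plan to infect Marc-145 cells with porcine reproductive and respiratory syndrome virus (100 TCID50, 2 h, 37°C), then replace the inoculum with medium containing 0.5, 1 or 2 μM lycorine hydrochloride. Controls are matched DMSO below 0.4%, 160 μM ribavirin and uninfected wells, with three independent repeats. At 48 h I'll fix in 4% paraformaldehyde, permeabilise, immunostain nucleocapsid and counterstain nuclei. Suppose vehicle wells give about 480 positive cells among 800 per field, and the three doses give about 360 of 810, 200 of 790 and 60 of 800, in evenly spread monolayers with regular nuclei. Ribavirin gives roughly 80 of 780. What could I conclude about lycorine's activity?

Nucleocapsid staining marks cells in which the virus has entered and made protein, while the nuclear stain gives the number of cells available to infect. With a small inoculum and 48 hours of growth, the positive fraction reflects several rounds of replication and spread.

A compound could lower the positive count simply by killing cells or stopping their growth. To explain a fall from 480 to 60 that way, you would need substantial cell loss, yet every condition has about 800 regular nuclei in an even monolayer. Overt toxicity therefore doesn't account for it.

You could conclude that lycorine inhibits PRRSV infection in Marc-145 cells in a dose-dependent way, at concentrations that leave cell numbers intact. Infection falls from 60% with vehicle to about 44%, 25% and 7.5%, corresponding to roughly 26%, 58% and 88% inhibition. The half-maximal concentration lies between 0.5 and 1 μM, at roughly 0.8 to 0.9 μM by interpolation. Ribavirin leaves about 10% of cells positive, or 83% inhibition, so 2 μM lycorine performs about as well as 160 μM ribavirin in this assay.

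Because you add the compound after the two-hour infection, it works without being present during the initial attachment and entry, although this design doesn't identify the step or target affected. Report the percentage of positive cells at each dose, with the variation across your three independent repeats.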